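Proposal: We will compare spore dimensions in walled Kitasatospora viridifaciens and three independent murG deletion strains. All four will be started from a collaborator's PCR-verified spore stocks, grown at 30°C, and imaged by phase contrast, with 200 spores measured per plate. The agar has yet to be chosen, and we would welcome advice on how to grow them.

Review: Picking a medium for a wall mutant can be treacherous, because conditions that sustain a finished strain may not allow its initial isolation. For reasons still unknown, new murG deletions in this species are obtained on high-sucrose LPMA but not on routine maltose-yeast extract agar (MYM), although the backup enzyme MglA is encoded.

That difficulty requires a step at which the deletion is being made and selected. This project has none, since the strains arrive as verified spores, and established murG mutants grow and sporulate normally on MYM. Use ordinary MYM from the first streak. Plate the three mutants alongside the parent, incubate for about seven days, and measure the spores as proposed.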